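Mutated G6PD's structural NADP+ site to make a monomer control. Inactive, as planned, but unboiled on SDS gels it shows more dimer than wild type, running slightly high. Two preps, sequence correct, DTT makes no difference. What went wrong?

Probably nothing went wrong with the preps. My best bet is that you've made an inactive, structurally altered dimer. The structural NADP+ site supports the dimer interface, but disrupting it can leave the subunits together in a distorted dimer that has an obstructed G6P pocket and cannot form tetramers. Several severe clinical variants around this site behave this way.

An unboiled SDS gel also shows only what survives detergent. Wild type is mostly dimer and tetramer in solution, depending on the buffer, yet runs mostly as monomer. The distorted dimer tends to resist dissociation and migrate more slowly, which would explain both observations. That pattern may not hold in every lab, and the gel alone can't prove distortion, so check it in solution. The other possibility is misfolded, aggregated protein that SDS breaks down only as far as dimers. The DTT result argues against a disulfide.

The quickest test is a sizing column, with mutant and wild type in the same buffer at the same concentration, around 1 mg/mL, ideally with MALS. Mass photometry also works, though its dilution can dissociate weak oligomers. A clean dimer peak without wild type's tetramer supports the altered dimer. Material in the void points to aggregation, in which case try expressing at 16 to 18 °C. A monomer peak would mean the dimer forms during gel preparation and your control may be usable. Also compare melting curves with and without 0.1 mM NADP+. Wild type should be stabilised, while a mutant that has lost the site should shift much less.

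What to use instead depends on the control's job. For a gel marker, use boiled, reduced wild type. For an inactive but normally assembled enzyme, mutate the catalytic histidine, H263. For a true solution monomer, introduce a charged residue at a buried hydrophobic contact in the dimer interface, away from the NADP+ site. Try three or four designs and verify them by sizing at your working concentration, since some will probably be unstable and even distant mutations can give the same distorted dimer.

Keep this mutant, though. Check that its shift disappears on boiling, and score each dimer band separately as a fraction of the lane, reading excess slow dimer as a likely defect. It's a useful demonstration that more dimer on your gel needn't mean more functional enzyme.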